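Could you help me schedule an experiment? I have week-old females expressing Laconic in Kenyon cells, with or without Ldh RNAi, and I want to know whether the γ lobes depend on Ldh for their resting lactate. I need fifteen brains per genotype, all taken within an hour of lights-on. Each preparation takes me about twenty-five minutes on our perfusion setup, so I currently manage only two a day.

Collect them together and fix them, because Laconic's relative resting differences survive brief cold fixation. Dissect in PBS with short, equal delays, give every brain 30 minutes in ice-cold 4% paraformaldehyde, rinse, mount identically and image afterward. Compare background-corrected YFP/CFP by lobe, using one value per brain. Knockdown should raise the γ-lobe ratio, meaning less lactate, while leaving α unchanged. Evidence for this approach is limited, so confirm that bathing fresh brains in 40 mM lactate before fixation lowers the ratio relative to PBS.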